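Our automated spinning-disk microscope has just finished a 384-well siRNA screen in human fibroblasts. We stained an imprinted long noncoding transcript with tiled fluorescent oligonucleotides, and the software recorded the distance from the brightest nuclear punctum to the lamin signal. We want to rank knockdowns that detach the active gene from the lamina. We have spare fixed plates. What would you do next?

A bright punctum arises wherever enough labelled transcripts gather, whether at the gene or at some other site. Your software picks it either way, so a knockdown that redistributes RNA could score just like one that moves DNA. More wells cannot separate these explanations, and too little is known to predict which transcripts will mislead.

Use the spare plates to see RNA and gene together, in both controls and candidate hits.

1. Detect the transcript in undenatured cells with biotinylated probes and tyramide, which leaves a durable mark. Reserve wells for RNase treatment and for a transcript known to stay at its gene.
2. Permeabilize once more, denature, and perform DNA FISH in a separate channel.
3. Collect z-stacks and keep nuclei with two locus signals.
4. Compute each punctum's 3D distance to the nearer locus, and tabulate the share within a resolution-based cutoff that your control transcript satisfies.

If coincidence is consistent, rank hits by the distance from the marked DNA signal to the lamina. Otherwise, seek another validated allele marker. For now, label your ranking as changes in RNA localization.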